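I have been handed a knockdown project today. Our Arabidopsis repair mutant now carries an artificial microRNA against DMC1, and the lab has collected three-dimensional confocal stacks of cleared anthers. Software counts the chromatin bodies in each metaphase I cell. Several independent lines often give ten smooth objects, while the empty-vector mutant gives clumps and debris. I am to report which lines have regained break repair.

Most people would start by ranking the lines by their share of ten-object cells. But the software would count a broken chromatid lying against its sister as part of one healthy object. Sisters stay joined at the centromere until anaphase II, so even anaphase I could flatter a line. Arabidopsis meiocytes carry on despite damage, which lets me look later.

First, I need new stacks at anaphase II to early telophase II, with about 50 or more cells per line from several plants. These will decide the matter. Metaphase II gets its own column. I will include wild type, the empty-vector mutant, dmc1 and the knockdown alone, and check that my imaging resolves small fragments.

Next, I will record fragments and bridges by eye and grade their severity. Two lines could both have damage in every cell yet differ in how much they repair. I will score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments, without treating lopsided sets of whole chromosomes as breakage.

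Then I will divide fragmented cells by scored cells for each plant and stage, using plants as replicates. If that fraction climbs between divisions more than it does in dmc1, the early images were probably hiding damage. Cohesion is the likely reason, though it is unproven, and unresolved links could also break late. I must measure the gap for each line.

I will also count seeds per silique. With a strong knockdown, full rescue should approach dmc1 fertility, since univalents still segregate at random.

Finally, I need evidence that breaks form, such as RAD51 foci in prophase. Removing RAD51 or XRCC3 would test whether any improvement requires recombination. Only lines with breaks and dmc1-like late fragmentation will be listed as repaired. Those that look better early but shatter late will be listed as milder and still defective.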